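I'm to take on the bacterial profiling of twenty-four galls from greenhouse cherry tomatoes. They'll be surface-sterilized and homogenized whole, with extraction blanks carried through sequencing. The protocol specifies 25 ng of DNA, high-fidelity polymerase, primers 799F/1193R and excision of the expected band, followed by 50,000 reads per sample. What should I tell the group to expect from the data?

Everyone will ask about kit contaminants, but the sequenced blanks should let me recognize those. I'm more struck that the input is specified as a total, when hardly any of that total is what I want. If the bulk resembles the target closely enough to get through each selection, a procedure can give an excellent yield of the wrong thing.

My 25 ng will be overwhelmingly tomato, including many copies of organelle rRNA genes. The primers are meant to avoid chloroplasts and the excision to drop the longer mitochondrial product, but any chloroplast product will sit in the very band I cut. I could have a beautiful gel, 50,000 good reads and only 500 from bacteria. We would then describe a much poorer community than is there.

I can't promise that outcome either. The same V5–V7 approach can give practically no host in poplar and olive and more than 90% in tomato galls, and nobody has established why labs' results diverge.

I'll tell the group that mostly plant reads are quite possible, and that I'm sequencing a pilot first. If host reads are scarce, the protocol stands. If not, I'll align our cultivar's rRNA genes, for the organelles that show up, against a broad set of bacteria, and choose blocking oligos specific to the plant. They'll need 3′ C3 spacers and higher melting temperatures than the primers, and will go into the first PCR. Blocking both organelles can bring about a twentyfold rise in bacterial share, which I'll check on three extracts with and without. Even then I expect a host majority, so I'll set depth at about 10,000 divided by my lowest bacterial fraction.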